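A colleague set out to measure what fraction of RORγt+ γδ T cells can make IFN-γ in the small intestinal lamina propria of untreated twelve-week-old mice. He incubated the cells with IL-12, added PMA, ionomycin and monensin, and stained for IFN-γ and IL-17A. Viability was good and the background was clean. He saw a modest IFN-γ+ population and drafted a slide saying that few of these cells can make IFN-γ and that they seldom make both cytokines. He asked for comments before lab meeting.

Both claims should wait for a repeat with IL-23 as the priming cytokine. IL-12 is the familiar way to induce IFN-γ, but it undercounts producers in this population. The two cytokines reveal similar frequencies of IFN-γ+IL-17A− cells, and most of the shortfall is in double producers. His choice therefore probably lowered the total and tilted it toward single producers. One plausible reason is that these cells gain Tbet while retaining their type 3 program, including the IL-23 receptor. Dropping the priming would be worse, as PMA/ionomycin or anti-CD3 alone elicits almost no IFN-γ.

He should repeat the assay as follows, using final concentrations in complete medium at 37°C.

1. Split each mouse's cells four ways. Give the first well mouse IL-23 at 40 ng/mL and the second IL-12 at 20 ng/mL. Leave the other two without cytokine.
2. Incubate for 3 hours with no transport inhibitor.
3. Add PMA at 50 ng/mL and ionomycin at 750 ng/mL to the first three wells. Add monensin (GolgiStop, 1 µL/mL) to all four and continue for 3.5 hours.
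4. Wash in cold PBS and stain for viability and surface markers. Fix, permeabilize and stain RORγt, IL-17A and IFN-γ.
5. Calculate 100 × (IFN-γ+IL-17A+ cells + IFN-γ+IL-17A− cells) / live RORγt+ γδ T cells, then subtract the fourth well's percentage.

He should expect distinct double producers after IL-23 and negligible IFN-γ without priming. IL-17A alone shows activation but does not establish that priming succeeded. If IFN-γ fails to appear, he should test the IL-23 stock and stain for Tbet. Tbet-deficient cells, if available, make a good negative control.

The evidence favoring IL-23 is still slim, and these doses and times are not proven optima, so his paired wells should determine how large a gap he claims. The revised slide should show both subsets and name the stimulus.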